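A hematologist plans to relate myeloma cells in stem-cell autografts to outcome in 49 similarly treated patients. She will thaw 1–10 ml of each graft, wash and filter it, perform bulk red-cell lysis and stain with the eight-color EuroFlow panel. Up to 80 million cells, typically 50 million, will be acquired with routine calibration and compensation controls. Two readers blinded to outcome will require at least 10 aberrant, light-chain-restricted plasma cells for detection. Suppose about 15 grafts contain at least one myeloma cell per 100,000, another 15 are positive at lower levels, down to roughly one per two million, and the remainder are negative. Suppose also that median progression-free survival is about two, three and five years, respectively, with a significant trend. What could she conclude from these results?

Let's imagine the conclusion proved wrong despite perfect calibration and compensation. We would look first at thawing, since those controls can't see lost plasma cells or dimmed CD138. But a similar loss across grafts preserves their order, and erratic loss usually weakens a trend. To create this one, recovery would have to track prognosis, for example through storage age and treatment era. With similarly treated patients and a panel that doesn't depend on CD138 alone, that seems unlikely.

Next we check whether the low positives could be noise. In 50 million analyzed cells, one per 100,000 gives 500 events, and one per two million gives 25, with a counting error of about five. Both clear the ten-cell threshold, and requiring an aberrant phenotype with light-chain restriction makes debris a poor mimic. A few low-yield grafts could slip between low and negative, but high and negative would hardly be confused. Negative simply means below roughly one per five million at the typical yield.

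Finally, we could count correctly and misread the cause. A patient with more myeloma in the graft probably also has more left in the body, and that disease could explain the whole survival gradient. This limits what we can say about reinfused cells, but the graft remains informative about outcome either way.

So she can conclude that increasing myeloma contamination of the autograft is associated with shorter progression-free survival in this cohort, making it a promising prognostic marker. The middle group's three-year median suggests that even levels below one per 100,000 carry information, although a significant trend doesn't by itself establish that pairwise difference. She hasn't shown that reinfused cells cause relapse or that purging would help, and establishing value beyond stage, cytogenetics and pretransplant response would need a larger cohort.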